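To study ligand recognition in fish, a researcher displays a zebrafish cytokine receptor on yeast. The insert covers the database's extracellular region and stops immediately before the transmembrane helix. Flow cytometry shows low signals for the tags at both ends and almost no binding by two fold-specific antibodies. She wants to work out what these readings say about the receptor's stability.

Let D be the amount of surface fusion, L its full-length fraction, and F its folded fraction. Above background, the N-terminal tag scales with D, the C-terminal tag with D × L, and antibody binding with D × F.

Both D and F depend on everything in the insert. An annotated ectodomain can include a short hydrophobic membrane-proximal tail that, like a leftover native signal peptide, probably causes aggregation and retention. Both tags then drop sharply and antibody binding nearly vanishes. One construct therefore cannot separate an unstable domain from a harmful end.

To separate them, hold the domain constant and vary the ends. Build versions with and without each hydrophobic segment outside the fold, preserving structural cysteines and epitopes. For three independent inductions, calculate each stain's ratio:

R = untrimmed geometric mean ÷ trimmed geometric mean.

Staining constants cancel. Low R for both tags implies reduced D, and an even lower antibody R suggests reduced F. Weak binding that persists after display recovers implicates the fold. This effect rests on one mammalian protein, so her ratios must establish whether it applies here.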